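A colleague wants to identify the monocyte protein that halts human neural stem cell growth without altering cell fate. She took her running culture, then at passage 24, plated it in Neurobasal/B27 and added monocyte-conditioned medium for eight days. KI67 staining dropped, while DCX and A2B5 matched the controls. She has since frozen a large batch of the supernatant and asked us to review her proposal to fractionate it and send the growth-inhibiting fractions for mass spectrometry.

The proposal assumes that fate is unaffected, which this assay cannot establish. Neurobasal/B27 can conceal a differentiation response while proliferation still falls, and cells at passage 24 may have lost their glial response. She could purify a differentiation signal and mislabel it as purely cytostatic.

Before fractionating, she should repeat the assay with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27. A parallel Neurobasal/B27 arm should receive the same supernatant batch. Both need 5%, 12.5% and 25% doses for eight days, identically incubated cell-free medium at each dose, and a known differentiation inducer.

Across independent repeats, she should fit each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment). The interactions show whether the response depends on the base.

If DCX or A2B5 rises, she should score the fractions for differentiation too. If both stay flat in both bases while the inducer works, her premise becomes credible. Evidence for masking is exploratory and limited to one line, so her own comparison should decide.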